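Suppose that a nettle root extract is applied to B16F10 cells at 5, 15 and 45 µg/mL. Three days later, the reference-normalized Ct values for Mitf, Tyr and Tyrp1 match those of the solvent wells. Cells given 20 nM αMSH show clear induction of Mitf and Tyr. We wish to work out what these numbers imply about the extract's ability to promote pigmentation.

A quick verdict of "inactive" would confuse having no effect with having nothing to amplify. In a toy model, expression equals baseline plus f(g × s), where s is αMSH input, g is the extract's gain, and f is zero below a threshold and eventually saturates. Without keratinocytes, s is nearly zero, hiding g. The control merely shows that large s works, and saturation hides g again. Therefore, titrate s to just below threshold, starting near 0.2 nM, and add extract. Calculate 2^(−ΔΔCt) against that αMSH dose alone. Values reliably above one indicate potentiation.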